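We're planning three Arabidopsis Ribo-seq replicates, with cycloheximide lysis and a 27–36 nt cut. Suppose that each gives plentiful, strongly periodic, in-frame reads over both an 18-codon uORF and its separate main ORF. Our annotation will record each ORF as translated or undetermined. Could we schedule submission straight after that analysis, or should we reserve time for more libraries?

Fragments protected by RNA-binding proteins can mimic translation in leaders, but they wouldn't follow the reading frame as yours would.

You are viewing a short region and a long one through a single size window, and unequal losses matter if the conclusion rests on their relative counts. Your cut drops vacant-A-site footprints of about 21–25 nt, which can be enriched near starts, so it probably understates relative uORF occupancy. Findings differ among labs, and someone wanting that ratio should check with a 20–38 nt cut.

Your annotation, though, records only whether translation is demonstrated. Discarded footprints cannot undo the evidence of those you keep. Use the planned cut, confirm the frame in each replicate, and schedule submission with no further libraries.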